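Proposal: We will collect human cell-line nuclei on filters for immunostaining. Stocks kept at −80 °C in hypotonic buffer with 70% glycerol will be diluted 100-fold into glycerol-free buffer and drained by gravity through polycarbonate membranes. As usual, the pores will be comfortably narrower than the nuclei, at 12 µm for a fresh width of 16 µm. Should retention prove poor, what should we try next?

Review: Excessive suction would be the usual suspect, but these filters drain by gravity. My concern is that the pores are chosen from a measurement made before storage, for use after it. Putting a specimen back in its old surroundings need not give it back its old dimensions, and any size cutoff then falls in the wrong place.

Nuclei stored this way can remain about a quarter narrower and a third lower after dilution, for unknown reasons. Yours could average just under 12 µm across, so many could slip through, and a sparse filter would be misread as lysis in the freezer.

The next step should be to choose pores from thawed dimensions. Use 0.74 times fresh width as a first estimate, remembering that it describes adhered nuclei from one line. Then split a preparation and measure at least 20 fresh and 20 thawed nuclei in the filtration buffer, at your working delay after thawing. Order pores well below the small end of the thawed distribution.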